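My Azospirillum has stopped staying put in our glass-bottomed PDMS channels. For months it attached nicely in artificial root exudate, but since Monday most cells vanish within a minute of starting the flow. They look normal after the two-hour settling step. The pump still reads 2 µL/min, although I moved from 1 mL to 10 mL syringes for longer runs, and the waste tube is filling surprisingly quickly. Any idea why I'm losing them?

Your pump is probably still set for the 1 mL syringe. A 10 mL barrel has roughly nine to ten times the cross-sectional area, so you'd be delivering nearly 20 µL/min and shearing the cells off.

- Enter the new syringe's inner diameter from the manufacturer's chart, typically 14.5 to 16 mm.
- Weigh the outflow over 30 minutes. You should collect about 60 mg, whereas the wrong setting gives nearly 600 mg.
- Prime the line and let the flow steady before connecting, then ramp up over a few minutes, because large plungers can stick and jump.

If the rate is right but the flow pulses, use a smaller syringe: 3 mL lasts about 25 hours. Flag the runs since Monday as having had higher shear.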